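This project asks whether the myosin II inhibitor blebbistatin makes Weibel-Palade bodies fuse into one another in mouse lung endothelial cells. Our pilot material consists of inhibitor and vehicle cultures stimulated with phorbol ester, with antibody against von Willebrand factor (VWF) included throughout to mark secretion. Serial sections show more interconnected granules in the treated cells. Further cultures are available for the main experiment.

**Design.** Each preparation will be split four ways: vehicle, blebbistatin, vehicle with antibody, and blebbistatin with antibody. The pilot cannot isolate the inhibitor's effect, because antibody traps VWF and can interact with anything that slows expulsion. Actin disruption, for example, keeps granules open for minutes but markedly raises cumulative fusion only when release is further obstructed. A normal-looking antibody control would not exclude this.

**Measurement.** Fixed, unpermeabilised cells will be labelled for external VWF with 10 nm gold. We will score the proportion of fused granules in clear membrane contact with another, as a proxy for fusion.

**Estimates.** The primary effect is blebbistatin minus vehicle without antibody. The interaction is (blebbistatin minus vehicle with antibody) minus the primary effect.

**Interpretation.** An increase confined to antibody-containing medium will be attributed to obstructed release. Trapped cargo probably stalls clathrin-mediated retrieval, so we will count attached coated buds, recognising that more buds can mean slower scission. Evidence for this model is limited. We will test it separately with 25 µM Dynasore, added 15 minutes before stimulation, confirming that transferrin uptake is blocked.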